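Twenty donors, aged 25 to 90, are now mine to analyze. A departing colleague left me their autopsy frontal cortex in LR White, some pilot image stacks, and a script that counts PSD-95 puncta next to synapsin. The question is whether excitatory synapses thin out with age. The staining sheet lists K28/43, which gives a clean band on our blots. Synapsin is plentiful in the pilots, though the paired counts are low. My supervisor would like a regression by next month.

Before fitting anything, I need to know whether those few puncta are synapses at all. Abundant terminals with hardly any partners is what I'd expect if K28/43 had failed, as it can in embedded postmortem cortex. The blot says little about binding in resin. Longer exposures or a scaling factor would only amplify background.

The useful experiment is to hold the tissue constant and swap the clone. I'll take young and old donors, cut serial sections at 70 nm, and try several concentrations of the siblings K28/77, K28/74 and K28/37. Synapsin and a separate PSD-95 antibody will provide my reference. Lipofuscin must be excluded, especially with age as my predictor.

If puncta now run across adjacent sections and pair with terminals, the protein was there all along. An altered epitope would be my guess, but that is untested, and there is too little evidence to promise full recovery.

I'll pick for both synapse yield and the proportion of puncta that are synaptic, redo all twenty, and trust a downward slope only if a second clone shows it too.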